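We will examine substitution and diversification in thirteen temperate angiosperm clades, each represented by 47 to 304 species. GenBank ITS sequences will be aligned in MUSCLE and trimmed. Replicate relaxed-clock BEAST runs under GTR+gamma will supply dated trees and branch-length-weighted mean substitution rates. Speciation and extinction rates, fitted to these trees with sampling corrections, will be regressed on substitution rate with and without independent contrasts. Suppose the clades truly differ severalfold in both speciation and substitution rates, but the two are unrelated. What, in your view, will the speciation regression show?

Both rates come from the same trees, so I need to ask whether estimation could link them. One route is the node-density effect: extra branching points expose multiple substitutions that long branches conceal. But GTR+gamma already corrects for multiple hits, and trees of 47 to 304 related species mostly have short ITS branches. I would roughly expect residual bias of a few percent to perhaps 20%, small beside severalfold true differences. Node number also reflects clade age and sampling, so it tracks speciation only loosely.

The other route is shared dating error, since a clade dated too young has both rates inflated. Severalfold variation implies a standard deviation of roughly 0.5 to 0.6 in natural log rates. If age errors are roughly 20 to 30%, they contribute a variance of about 0.04 to 0.09 against a true variance near 0.3, giving a correlation around 0.1 to 0.2. Thirteen clades need about 0.55 for significance. Ages would have to be wrong by nearly twofold, in differing directions, to make that the expected result, and nothing given suggests calibrations that poor.

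I therefore expect a wide scatter with no significant relationship between speciation and substitution rate, with or without independent contrasts. The slope may lean slightly positive, but its confidence interval will most likely be broad and include zero.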